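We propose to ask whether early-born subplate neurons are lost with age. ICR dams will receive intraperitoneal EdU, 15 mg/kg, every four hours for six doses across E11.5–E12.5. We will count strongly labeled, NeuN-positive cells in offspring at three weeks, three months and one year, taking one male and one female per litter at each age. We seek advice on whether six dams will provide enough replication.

Fading of the label over a year is the obvious concern, but you are counting neurons, which no longer divide and so do not dilute it.

My concern is that the replication assumes ordinary family sizes after an intensive course of treatment. Where dosing is repeated to catch every event, the number of subjects treated can be a poor guide to the number available later. Adding more subjects helps little if the course itself removes almost all of them.

This design needs six surviving pups from each dam. With these injections on this embryonic day, nearly all pups are stillborn or abandoned, so even the three-week group is unlikely to be filled. Nor can you borrow the roughly 60% survival that the same course allows at E10.5–E11.5. Susceptibility appears to depend on stage, and it is unclear whether the compound, the handling or both are responsible.

Settle on a schedule that the litters survive, and only then calculate the number of dams. For E11.5–E12.5, use four doses of 15 mg/kg at six-hour intervals, which produces viable pups with about fivefold the subplate labeling of a single dose. There is no dependable survival percentage for that schedule, so follow pilot pregnancies to weaning and record how many yield three males and three females. Divide the number of complete litters you need by that proportion, and add a margin for deaths during the year.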